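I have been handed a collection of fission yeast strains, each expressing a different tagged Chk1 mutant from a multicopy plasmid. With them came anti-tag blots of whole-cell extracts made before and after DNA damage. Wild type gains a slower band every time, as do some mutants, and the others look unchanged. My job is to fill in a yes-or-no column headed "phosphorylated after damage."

The multicopy plasmid is what catches my eye. It reduces the proportion of Chk1 that shifts, so a mutant with a weakened response could slip out of sight. Seeing wild type shift tells me nothing about whether I could see that weaker response. I can enter "yes" for clear induced shifts, but every unchanged mutant needs both enrichment and a phospho-specific blot.

I will need those strains plus wild type, S345A and empty vector, each with and without UV. I will irradiate on filters at 100 J/m², return the cells to medium and harvest when wild type is strongly phosphorylated.

For bead-beating, I need cold buffer containing 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF, 2 mM DTT, orthovanadate and protease inhibitors. A slow spin will remove debris.

The cultures must yield 10 mg of protein per sample, far more than a lane could hold. That goes into 500 µL with mouse anti-tag antibody, titrated by Chk1 depletion, to rotate for one hour at 4°C. Then come 50 µL of protein A beads, a second hour, three lysis-buffer washes and five minutes of boiling in 120 µL of 2× Laemmli buffer. I will load 55 µL on each of two 8% gels, probing one blot for fission yeast Chk1 phospho-S345 and the other with rabbit anti-tag for recovery.

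Even a faint induced phospho-band earns "yes" if it repeats. Its absence earns "no detectable S345 phosphorylation" provided that recovery resembles wild type, wild type responds and both negative controls are blank. Anything else stays unresolved, and other sites remain untested.

Finally, I will compare my calls with UV survival. The procedure's miss rate is unknown, and weak phosphorylation can accompany normal survival, so a resistant negative would send me back to check sensitivity. Survival alone cannot fill in the column.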